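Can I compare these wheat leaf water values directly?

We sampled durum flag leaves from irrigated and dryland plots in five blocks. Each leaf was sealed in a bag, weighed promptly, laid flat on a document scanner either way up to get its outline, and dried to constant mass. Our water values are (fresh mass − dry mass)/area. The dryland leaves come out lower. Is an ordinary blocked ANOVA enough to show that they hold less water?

Yes, it is. Average the leaves within each plot, then fit water per area ~ block + treatment to the ten plot means. Inspect the residuals and report the treatment difference with its 95% confidence interval. Using plot means matters because leaves sharing a plot are not independent replicates of irrigation.

Which way up a wheat leaf lies does matter when water is inferred from reflectance. The lower face sends back more near-infrared light and less near 1600 nm, so indices contrasting those bands make it seem wetter. In that kind of work, you would test the index on both faces or keep to one.

Your water values come from a balance, though, and the scanner supplies only an outline. Mass and outline area are the same whichever face is showing, so there is nothing to correct and no reason to add an orientation term.

If the interval supports a lower dryland mean, you can say that those leaves held less water per unit area when you sampled them.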